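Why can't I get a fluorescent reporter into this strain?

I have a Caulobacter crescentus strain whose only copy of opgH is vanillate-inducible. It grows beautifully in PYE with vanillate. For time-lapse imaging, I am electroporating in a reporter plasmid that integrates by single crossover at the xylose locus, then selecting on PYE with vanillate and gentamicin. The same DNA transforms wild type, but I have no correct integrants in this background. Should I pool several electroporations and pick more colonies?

Switch to M2G minimal medium with vanillate before you scale up. Adding a construct to an OpgH depletion strain can fail in PYE, just as making the original deletion can. Your healthy cultures show that established cells can grow there, which tells you little about their survival through transformation and selection. If recovery is close to zero, pooling will mostly waste DNA.

Here is what I would do, with all growth at 30°C.

1. Make M2G containing 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. For plates, add these to agar (1.5% final) that has been autoclaved in water and cooled.
2. Use M2G plus 0.5 mM vanillate for the starting culture, the recovery after the pulse, the gentamicin plates and the restreaks. This matters most. Nobody knows which stage is vulnerable, so don't reach for PYE as the recovery broth.
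3. Include wild type and a no-DNA sample to check that transformation and selection work on the new plates.
4. Give colonies three to five days, then verify integration by junction PCR and look for fluorescence.
5. Spot dilutions with and without vanillate to confirm that the clones still need it. Under the microscope, induced cells should be normal, while washed cells should bulge near the stalked pole after about five hours in plain PYE.

Keep the vanillate in throughout construction, because losing OpgH is lethal in M2G too. Once verified, your reporter strain can return to PYE with vanillate.

The suspected cause is PYE's low osmolarity, under which periplasmic glucans help protect the envelope. The evidence is only qualitative, and M2G also alters nutrition and growth rate, so I wouldn't count on salted PYE. Running both media side by side will show whether the switch helps your construct.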